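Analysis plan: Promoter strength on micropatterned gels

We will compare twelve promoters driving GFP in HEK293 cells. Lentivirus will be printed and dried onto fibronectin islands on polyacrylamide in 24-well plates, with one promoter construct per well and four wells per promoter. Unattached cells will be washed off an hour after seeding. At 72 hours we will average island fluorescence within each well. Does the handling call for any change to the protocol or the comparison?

Keep the wash and compare the well averages as planned. Rinsing before seeding or after attachment increases cross-contamination when HEK293 cells are plated on printed islands that carry different lentiviral constructs in a shared dish. Here, every island in a well carries the same promoter construct. Any vector or cell that moves during the wash can only reach another island with that construct, so rinsing cannot mix promoters. We will wash all wells alike, subtract background, and compare the twelve promoters with wells as the replicates.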